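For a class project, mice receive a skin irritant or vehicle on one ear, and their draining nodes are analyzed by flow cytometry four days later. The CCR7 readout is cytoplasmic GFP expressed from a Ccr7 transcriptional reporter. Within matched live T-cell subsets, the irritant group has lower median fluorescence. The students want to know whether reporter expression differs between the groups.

**1. How does this fluorescence arise?**

Cells transcribing the reporter make GFP, which the cytometer detects directly.

**2. Could chemokine in the inflamed nodes hide the signal?**

No. Bound CCL19 can hide surface CCR7 from antibody 4B12, although findings vary and antibody users should check by loading cells with ligand on ice. This readout involves no CCR7 antibody, so acid stripping would uncover nothing.

**3. How should the students proceed?**

They should subtract the background of reporter-negative cells and compare per-mouse medians as usual, reading lower fluorescence as lower reporter expression.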